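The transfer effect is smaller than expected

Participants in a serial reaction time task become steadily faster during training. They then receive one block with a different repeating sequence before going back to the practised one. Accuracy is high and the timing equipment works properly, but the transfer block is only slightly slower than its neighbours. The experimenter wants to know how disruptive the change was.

Block averages may conceal a brief, larger effect. Adaptation can begin within two or three repetitions, and comparable readjustment afterwards inflates the baseline.

Replot all three blocks as median correct reaction time per repetition. Estimate initial cost by subtracting end-of-training performance from the first two transfer repetitions, excluding unpredictable opening trials. Score adaptation as the early-to-late transfer improvement beyond that in the last training block. Assess recovery separately, keeping three return repetitions out of the baseline.

Evidence for these cutoffs is thin. If the transfer plot shows no trend, retain whole-block scoring.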